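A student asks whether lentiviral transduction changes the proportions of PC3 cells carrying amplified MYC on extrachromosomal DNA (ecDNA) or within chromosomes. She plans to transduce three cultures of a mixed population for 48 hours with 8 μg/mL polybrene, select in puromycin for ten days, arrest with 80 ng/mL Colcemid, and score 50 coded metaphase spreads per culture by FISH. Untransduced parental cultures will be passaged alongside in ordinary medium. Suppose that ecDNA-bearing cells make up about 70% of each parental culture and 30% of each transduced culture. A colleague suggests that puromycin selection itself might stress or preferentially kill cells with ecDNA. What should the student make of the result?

Start with the size of your shift. Going from 70% to 30% is about a 5.4-fold fall in the odds of carrying ecDNA. Over ten days, that requires a disadvantage of roughly 0.17 per day, against growth of roughly 0.5 per day, or a one-off loss of about 80% of ecDNA cells relative to the others.

Could puromycin toxicity supply that? It usually kills unprotected cells within two to four days, while transduced cells inactivate it enzymatically. Already resistant ecDNA cells would need to lose about a third of their growth rate throughout selection. That is possible with marginal resistance expression, but unlikely at a normally titrated dose. Puromycin more plausibly reveals differences in which cells were successfully transduced and recovered. Colcemid is shared by both arms, and your parental cultures account for ordinary drift.

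You can conclude that transduction with selection substantially depleted ecDNA-bearing cells among the dividing population. Your colleague's mechanism wouldn't overturn that, although the result doesn't show that virus alone is sufficient or that ecDNA moved into chromosomes. To identify the responsible step, score a highly transduced culture without puromycin beside a polybrene-only culture.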